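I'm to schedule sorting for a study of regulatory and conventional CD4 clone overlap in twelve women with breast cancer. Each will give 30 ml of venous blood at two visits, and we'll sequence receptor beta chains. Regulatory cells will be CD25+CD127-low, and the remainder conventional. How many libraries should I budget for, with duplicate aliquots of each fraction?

The number depends on whether two categories are enough, and mine rest entirely on a surface rule. Such rules can sweep in other cell types when used beyond the material where they were established. That would make one group look larger and more like its neighbour than it is.

Breast cancer brings this to mind. Inside the tumors, CD25+CD127+ cells can resemble activated regulatory cells and share their clones, so labelling them conventional can inflate overlap. But that concern needs cells taken from the tumor. Mine will come from blood, where this phenotype mostly marks conventional memory or activated cells.

I'll keep the usual two gates. Twelve women, two visits, two fractions and two aliquots make 96 libraries. I'll book 24 sorts and calculate one overlap per woman per visit.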